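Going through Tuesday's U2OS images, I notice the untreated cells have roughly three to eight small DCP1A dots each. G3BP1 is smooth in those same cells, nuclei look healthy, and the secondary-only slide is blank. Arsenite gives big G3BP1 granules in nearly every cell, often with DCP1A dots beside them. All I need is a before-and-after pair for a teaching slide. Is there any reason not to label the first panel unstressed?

No, go ahead and label it unstressed. The DCP1A dots are P-bodies, which are normally present in U2OS cells, and three to eight per cell is typical. Smooth G3BP1 shows that stress granules are absent.

Students may wonder about the dots too, so a useful caption would be: "P-bodies (DCP1A) are present at rest, while stress granules (G3BP1) form after arsenite, often beside them." Use the same display settings for both panels.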